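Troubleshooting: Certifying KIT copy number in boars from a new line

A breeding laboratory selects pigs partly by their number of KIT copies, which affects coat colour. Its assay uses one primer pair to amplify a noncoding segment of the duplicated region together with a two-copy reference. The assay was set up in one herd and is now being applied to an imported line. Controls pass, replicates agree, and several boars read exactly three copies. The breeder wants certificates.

A certificate stating "three copies" could understate a boar's count by one and misdirect matings. The imported line may carry a primer-site variant that stops one copy amplifying. That animal would read exactly three every time, and controls from the original herd would still pass.

Test the boars, however clean their results, at independent sites in the duplication, preferably KIT exons. Use about three ratio assays with non-overlapping primers and different references, or a multiplex ligation-dependent probe panel. List the signed differences for each animal. If the markers agree, issue the certificate.

If one assay repeatedly reads one lower, do not average it in. Amplify across its primer sites from outside, clone the product, and sequence enough target clones to find a variant carried by only one copy in four. Verify that variant clones fail under routine conditions and normal clones work.

Dropout rates do not transfer between assays or populations, so estimate this line's rate as missed copies divided by total copies. Any interim certificate should keep the observed number and read "3 copies detected by one assay; 4 not excluded".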